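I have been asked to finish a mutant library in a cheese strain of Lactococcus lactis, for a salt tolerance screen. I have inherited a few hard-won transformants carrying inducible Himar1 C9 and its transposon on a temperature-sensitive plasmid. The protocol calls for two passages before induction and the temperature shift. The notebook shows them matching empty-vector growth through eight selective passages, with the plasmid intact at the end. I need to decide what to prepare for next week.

My first question is whether these cells can keep the donor until I induce them. When enzyme and transposon replicate together, leaky C9 expression is thought to cause small losses that compound with each generation. If transformants were unobtainable or fading, I would move to E137K and control it with a riboswitch as well as the promoter.

The notebook settles that question. I need two passages, and this strain carries the intact plasmid for eight with normal growth. A weaker enzyme or an extra switch would cost cloning time and could cost insertions, so I will use C9 as supplied. I do not need it to be stable indefinitely.

I will prepare media for several independent cultures, expand them briefly at the permissive temperature, induce, and shift the temperature to clear the plasmid. I will save uninduced samples to sequence alongside them and count unique junctions with the chromosome. When further inductions add few sites despite adequate read depth, the pool can go into the salt screen.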